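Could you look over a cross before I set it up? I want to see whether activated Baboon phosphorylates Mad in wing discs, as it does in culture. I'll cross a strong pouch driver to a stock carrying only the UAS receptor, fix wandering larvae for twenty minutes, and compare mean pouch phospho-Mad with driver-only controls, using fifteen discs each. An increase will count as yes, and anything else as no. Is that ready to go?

Your tissue already makes the signal, using machinery that your added protein also needs. If a shared component is scarce, the newcomer can take it over and cost you more signal than it brings. Rapid test strips can behave this way: when one antibody serves for both detection and capture, extra detector can fade the line, probably by covering the target sites needed for capture.

In your discs, the contested component is probably Punt, the type II receptor serving both Baboon and the BMP receptor Thickveins. As it happens, endogenous dSmad2, Baboon's preferred substrate, also keeps it from phosphorylating Mad. Expect staining below control, which your rule would score as "no" for a receptor that can do the job.

So revise the plan to treat loss of endogenous signal separately from direct output. Replace the pouch average with two measurements, looking for loss in the bright centre and gain at the dim flanks. Mark the driver's domain with GFP, so that staining outside it can vouch for the antibody. Add Baboon plus Punt, and Punt alone. Signal that returns with the pair, even above normal, supports titration, though Punt could also be strengthening Baboon itself. For your original question, knock down dSmad2 with and without Baboon, and check that the gain persists when Thickveins is knocked down too.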